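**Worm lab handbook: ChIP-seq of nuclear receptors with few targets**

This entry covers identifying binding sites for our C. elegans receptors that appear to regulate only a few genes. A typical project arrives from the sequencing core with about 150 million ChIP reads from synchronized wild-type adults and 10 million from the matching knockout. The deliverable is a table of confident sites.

1. **Make five random ChIP subsets at 1 to 1.5 times knockout depth.** This matters most, because leaving MACS2 to scale a much deeper library can forfeit around half the peaks. For 12 million of 150 million reads, use `samtools view -b -s 21.08` with seeds 21 to 25, ahead of duplicate removal.
2. **Call the subsets and the complete library against the knockout at q = 0.05.** The practice has a narrow evidence base, so measure the loss each time. Disregard the complete library's list if it is smaller.
3. **Repeat the subset calls permissively** to expose weaker candidates. Use `-p 0.001 --scale-to large --nomodel --extsize L`, with fragment length L from cross-correlation.
4. **Filter every pair by irreproducible discovery rate.** Most candidates are noise, so require consistent passes at 0.01.
5. **Compare with the subset calls from step 2.** Agreement argues against an overly strict threshold. Otherwise, revisit subset depth.
6. **Validate in independently grown worms,** because resampling preserves library artifacts.

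Skip this procedure for balanced libraries, broad marks or thousands of sites, where it may only reduce sensitivity.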